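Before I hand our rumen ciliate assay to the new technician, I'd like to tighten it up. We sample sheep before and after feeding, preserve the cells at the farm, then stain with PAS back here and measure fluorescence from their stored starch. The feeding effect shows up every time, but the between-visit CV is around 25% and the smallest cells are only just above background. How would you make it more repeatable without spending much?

I'd start by standardizing preservation and adding a reference sample to every staining run. The assay clearly works, and some of that 25% will be real variation in the sheep.

- Fix the sampling routine. Keep the times relative to feeding, sampling site and straining the same, and discard the first, saliva-rich portion if you use a stomach tube.
- Preserve within a couple of minutes, since live ciliates keep metabolizing starch. Take tubes prefilled with 8% buffered formaldehyde and add an equal volume of fluid. Keep them at 4 °C, unfrozen, and move the cells to PBS after 24 hours. If you currently use something else, especially alcohol, compare both on a split sample first.
- Keep storage time and staining constant. Start with fresh 0.5% periodic acid for 10 minutes and Schiff for 15, using one lot, tightly capped and discarded if pink.
- Make the reference from one large fixed pool. Chart its signal in each run, and overlap old and new pools to catch aging.
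- Lower the background with three 2-minute rinses in fresh 0.5% metabisulfite after Schiff. Include a no-periodate control, and avoid glutaraldehyde, which both fluoresces and reacts with Schiff.
- Lock the measurement settings. Use green excitation and red emission, and subtract local background. If imaging, add a longer fixed exposure for small cells, which helps when camera noise is the limit.
- Report small entodiniids, large entodiniomorphs and holotrichs separately, aiming for 50 to 100 cells each, because a changing species mix shifts the overall mean. Keep spins constant, around 500 g for 5 minutes, so small cells aren't lost unevenly.

As a training exercise, have the technician stain one sample in triplicate on three days. Scatter within a day points to handling, and scatter between days to staining or the instrument. If both are under about 10%, the remainder comes from the farm or the animals, so record feed intake and analyze each sheep's paired change.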